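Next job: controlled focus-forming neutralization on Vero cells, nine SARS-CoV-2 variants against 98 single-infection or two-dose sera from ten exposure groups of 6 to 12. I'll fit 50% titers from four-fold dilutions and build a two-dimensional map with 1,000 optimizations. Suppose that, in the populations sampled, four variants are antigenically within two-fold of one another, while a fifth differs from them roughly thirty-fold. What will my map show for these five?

Let's begin with what we count: foci formed by virus that escaped antibody, relative to that variant's own virus-only wells. Differences in growth on Vero cells largely cancel, and overall serum strength is absorbed in the mapping. One map unit is a two-fold change, so thirty-fold is about five units.

Could titration noise and small groups create the arrangement by chance? A titer fitted from four-fold dilutions might be off by roughly one unit. But we place each variant using up to 98 sera, and even a group of six to twelve averages that error down to about 0.3 to 0.4 units. If there were no antigenic differences, we would get a loose clump. To invent or erase five units, we would need a large error shared across many sera, which random scatter won't supply. The 1,000 optimizations guard against a poor local solution, although they don't remove measurement error.

We might also lose information if weak sera fall below detection against the fifth variant. Those titers give us only bounds, making its exact distance and direction less certain, but they still place it far away.

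So we should see the four variants in a tight cluster, about one unit across or less, with the fifth clearly separated at roughly five units. That separation should survive resampling. We shouldn't interpret the order within the cluster, where the differences are comparable to our error, or the map's orientation, which is arbitrary.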